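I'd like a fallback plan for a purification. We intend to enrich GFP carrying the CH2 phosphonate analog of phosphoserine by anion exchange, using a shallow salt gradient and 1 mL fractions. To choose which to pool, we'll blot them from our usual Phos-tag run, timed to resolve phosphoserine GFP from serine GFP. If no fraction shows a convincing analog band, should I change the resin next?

Look first at the assay that judges the column, since it was optimised for molecules other than your product. If a readout shows the target poorly, every upstream step seems to fail, and changing those steps cannot help.

Your readout is timed for the natural pair. Although pKa arguments put the analog between them, it can be retarded far more than either, and its band loses definition over a long run. This has no established explanation, and the evidence is limited to one GFP site. Your richest fractions could look like background haze, and you might discard them along with a good resin.

Keep the fractions and rerun them for less time. An 8% Phos-tag gel at 25 mA for roughly 100–120 minutes is a starting point. Include serine, phosphoserine and analog standards, plus protein from a culture without analog, and cut the time further if the analog standard smears. It doesn't matter that serine and phosphoserine merge, since you want neither. Transfer all of the resolving gel, find the high band matching the analog standard, and pool the fractions in which upper / (upper + lower) is greatest.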